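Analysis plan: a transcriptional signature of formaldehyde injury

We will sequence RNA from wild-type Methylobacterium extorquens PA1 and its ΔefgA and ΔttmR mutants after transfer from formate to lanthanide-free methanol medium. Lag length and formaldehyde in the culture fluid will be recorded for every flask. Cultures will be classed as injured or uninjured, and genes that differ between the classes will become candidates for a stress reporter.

Formaldehyde in culture fluid comes from what cells release, which need not reflect what they retain. ΔttmR lags with several times the wild-type external concentration while its internal concentration and survival remain normal. Classifying by fluid would therefore mix unpoisoned cells into the injury signature.

For all three strains, we will count colonies and assay lysed pellets across the lag, calculating internal formaldehyde as lysate concentration × resuspension volume ÷ total cell volume. Only cultures with an internal pool above wild type and declining counts will enter the injured class.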